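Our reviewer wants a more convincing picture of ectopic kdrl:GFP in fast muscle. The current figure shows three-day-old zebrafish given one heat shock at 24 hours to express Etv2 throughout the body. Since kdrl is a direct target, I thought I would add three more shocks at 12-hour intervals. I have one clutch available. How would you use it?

Give most embryos the single shock. Expect it to produce clear ectopic GFP, and expect four to produce almost none. Etv2 is normally transient, and reinducing it repeatedly can extinguish even a direct target's reporter. The evidence is qualitative, so spare a few embryos for two and four shocks, alongside identically heated siblings without inducible Etv2. Start everyone at 24 hours and photograph at 72, including native vessels and hearts. Should the reviewer request human cultures, also try several days of continuous induction, with and without withdrawal, since that can convert them.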